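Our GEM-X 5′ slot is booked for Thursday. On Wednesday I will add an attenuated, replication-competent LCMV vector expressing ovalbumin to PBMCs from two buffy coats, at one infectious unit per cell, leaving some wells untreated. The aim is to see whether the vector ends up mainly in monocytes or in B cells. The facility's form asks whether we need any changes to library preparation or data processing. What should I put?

Request standard library preparation and a custom reference. LCMV RNA has no poly(A) tail, but the kit's oligo-dT primer captures it anyway, so there is no reason to delay for virus-specific primers.

Have the facility annotate the NP, GP, L, Z and ovalbumin coding sequences as additional genes and align every sample against the combined reference. Otherwise, vector reads will go uncounted. Then calculate, per donor, the share of each cell type with any vector counts. Anticipate roughly one monocyte in three, very few B cells and nothing in untreated wells.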